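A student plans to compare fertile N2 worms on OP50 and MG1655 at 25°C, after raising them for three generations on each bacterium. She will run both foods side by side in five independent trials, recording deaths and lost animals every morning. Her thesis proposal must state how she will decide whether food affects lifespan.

**Why might logrank miss an effect?** At this temperature, diet mainly changes mortality before about day 10. Survival curves later converge or cross, which can hide a mean difference of roughly 15%.

**What should she prespecify?** She should choose generalized Wilcoxon, which emphasizes early deaths: `survdiff(Surv(day, dead) ~ food + strata(trial), rho = 1)` in R. She should report logrank (`rho = 0`) too.

**Would a large logrank p-value show that any effect is small?** No, it sets no bound. She needs the confidence interval for the difference in Kaplan-Meier means.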